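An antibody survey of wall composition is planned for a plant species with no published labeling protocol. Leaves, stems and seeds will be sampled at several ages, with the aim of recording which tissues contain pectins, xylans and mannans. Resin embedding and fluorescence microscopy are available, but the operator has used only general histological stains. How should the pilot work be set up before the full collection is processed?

Take a small set of samples through the entire procedure alongside a known positive tissue, so that a failed method can be distinguished from an absent epitope.

1. Start with one young and one mature sample of each organ. Include mature Arabidopsis stem as a control, and have the operator practice on that first.
2. Choose a small panel: LM19 and LM20 for homogalacturonan with low and high esterification, LM11 for xylan and LM21 for mannan. All are rat antibodies, so one anti-rat secondary recognizing both IgG and IgM will serve.
3. Fix 1 to 2 mm pieces in buffered 4% formaldehyde, with gentle vacuum, then overnight at 4 °C. Dehydrate through ethanol, infiltrate with LR White and cure in closed capsules at 55 to 60 °C. Cut seeds open and allow several extra days of infiltration. Omit osmium.
4. Cut 1 µm sections onto adhesive multiwell slides. Check preservation with toluidine blue, and inspect unstained sections to choose the channel with least autofluorescence.
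5. Block in 3% milk in PBS for 30 minutes. Try primaries at 1:10 and 1:50 for 90 minutes, then secondary at 1:200 for an hour in darkness, washing three times after each. Counterstain with Calcofluor and mount in antifade. Use a humid box, since sections must never dry during labeling.
6. Include positive and no-primary controls in every run, with matched exposures for each antibody and its controls.
7. Test unmasking on adjacent sections, using 0.1 M sodium carbonate followed by pectate lyase, because pectin can hide xylans and mannans. Xylan's own side groups can also block LM11, and in oat endosperm NaOH exposes cell layers that arabinofuranosidase leaves blank, probably by removing acetyl groups. Your species may differ, so before scoring a tissue negative for xylan, try swelling the walls in 2 M urea for 30 minutes, then 0.1 M NaOH for 30 to 60 minutes at room temperature, washing well in PBS after each. Check that xylanase abolishes any new signal. Keep untreated sections for the pectin antibodies, since alkali strips methyl esters.

If seeds crumble, extend infiltration. If a tissue stays negative, try hand or vibratome sections, which expose more wall at the cost of detail.

Proceed once two independent runs agree, then use at least three plants per age. Fix and embed any stages that would otherwise be missed, and record negatives as "not detected".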